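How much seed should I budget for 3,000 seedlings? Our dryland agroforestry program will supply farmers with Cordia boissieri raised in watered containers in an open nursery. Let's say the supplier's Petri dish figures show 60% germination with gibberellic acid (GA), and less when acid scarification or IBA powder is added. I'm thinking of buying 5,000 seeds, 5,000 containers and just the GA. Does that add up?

That order could leave you with only about 500 seedlings. The formula is seeds needed = seedlings wanted ÷ fraction emerging in your containers, and a dish percentage cannot stand in for that fraction. It can even point to the wrong treatment. Outdoors, expect around one seed in ten to come up with GA alone, and around half with sulfuric acid followed by GA and then IBA.

For your target, that means about 3,000 ÷ 0.1 = 30,000 seeds with GA, or 3,000 ÷ 0.5 = 6,000 with the combination, before allowing for later nursery losses.

Your supplier's lot may respond differently, so get a sample of that exact lot early. Start four groups together in dishes and in your nursery containers: untreated, GA, acid plus GA, and all three. Use about 70 seeds per group in each setting, water as you would the crop, and tally seedlings for two months or longer. Choose the simplest treatment that matches the best container emergence, and put its fraction into the formula.

If the budget is due first, cost it for all three treatments and 6,000 seeds and containers, plus your usual margin for losses.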